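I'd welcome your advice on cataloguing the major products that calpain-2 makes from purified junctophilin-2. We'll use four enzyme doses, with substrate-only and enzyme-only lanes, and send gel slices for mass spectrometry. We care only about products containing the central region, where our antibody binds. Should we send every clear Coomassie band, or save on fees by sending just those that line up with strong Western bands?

Mistaking bits of calpain or contaminants for products is the familiar hazard, and your control lanes cover that. Think instead about letting one detection method decide what gets examined at all. Anything to which it responds weakly is discarded before the second method can see it, so the final list appears well confirmed while giving no hint of its gaps.

Your filter would be a mid-region antibody. With junctophilin-2, such an antibody can give strong bands for large forms and very weak ones for shorter fragments that stain readily and contain the whole epitope. The reason isn't known, and yours may behave differently. But you could end up cataloguing the early, large intermediates and concluding that the central region never survives in anything smaller.

Send every clear product band. Even after denaturation, having the epitope doesn't ensure that a fragment will blot in proportion to its amount, so it takes an antibody-independent measurement to say what is there. Space your four doses tenfold apart, from 0.01 to 10 U/ml, to give different intermediates a chance to accumulate. Include a slice of intact protein, and compare peptide coverage with it to decide which products span the centre. Don't rely on apparent size, as a proline-rich piece can run at nearly twice its mass. Then blot the same digests, and mark any well-stained, epitope-containing product that blots faintly as one that needs another antibody in future work.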